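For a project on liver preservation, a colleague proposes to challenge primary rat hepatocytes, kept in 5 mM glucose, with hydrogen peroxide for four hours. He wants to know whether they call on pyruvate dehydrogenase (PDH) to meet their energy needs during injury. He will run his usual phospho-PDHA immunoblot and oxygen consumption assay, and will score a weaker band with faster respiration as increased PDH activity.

A phospho-PDHA band reflects the balance of kinase and phosphatase action on one subunit, and oxygen consumption sums every fuel being burned. Neither reports on DLAT, the subunit whose reversible cysteine oxidation inhibits PDH. In HEK293T cells, peroxide can therefore give exactly the pattern he would score as activation while activity falls. Laboratories have not had uniform results, and it remains unknown whether the response extends to primary cells, physiological glucose or long exposures. He should find out as follows.

First, and most importantly, he should measure activity and phosphorylation in the same treated and untreated hepatocytes, at his intended dose, duration and density. A condition with 400 µM H2O2 for 1 hour provides a reference. The assay follows pyruvate-dependent NADH accumulation in mitochondrial lysates, with 0.2 mM GNE-140 preventing interference from lactate dehydrogenase. It exposes inhibition that his two readouts would miss, though it cannot give flux in intact hepatocytes.

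Second, he should set aside several hours for PEG exchange on parallel samples. Reversibly oxidized cysteines acquire a bulky tag, so oxidized DLAT shifts on an immunoblot. More oxidation goes with less activity. If he later moves to whole livers, he should keep the enzyme assay, since oxidation is unproven as a better tissue marker than phosphorylation.

Third, to assign a cause, he should use a tractable DLAT knockout line reconstituted with either wild-type human DLAT or the C488S/C586S/C618S mutant. The triple replacement eliminates inhibition by peroxide, whereas single replacements protect only in part. Each line needs its own untreated control because the mutant starts out more active. Dichloroacetate and Trolox help separate the two mechanisms after GLO1 loss, but their usefulness against peroxide is an open question.

He may keep the blot for direction if phosphorylation and activity prove inversely related. If activity declines with a weaker or unaltered band, he should abandon his scoring rule, report the rates and pursue DLAT oxidation.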